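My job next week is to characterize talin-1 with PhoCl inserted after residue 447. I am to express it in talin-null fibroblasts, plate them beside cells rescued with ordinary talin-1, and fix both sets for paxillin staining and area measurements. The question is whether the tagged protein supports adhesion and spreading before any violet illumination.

Does the insert's poor light response matter here? I know that PhoCl at this position fails to collapse fibroblasts even under intense 405 nm light, which can make an essential connection seem unnecessary. If I were testing the effect of breaking talin, I would use AsLOV2(V416L)-Zdk2.

But all my measurements concern the unilluminated protein, and PhoCl-tagged talin does support adhesion and spreading in that state. Its response to light cannot change my answer. I will keep the construct, include untransfected null cells as a baseline, and compare adhesions and area as planned.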